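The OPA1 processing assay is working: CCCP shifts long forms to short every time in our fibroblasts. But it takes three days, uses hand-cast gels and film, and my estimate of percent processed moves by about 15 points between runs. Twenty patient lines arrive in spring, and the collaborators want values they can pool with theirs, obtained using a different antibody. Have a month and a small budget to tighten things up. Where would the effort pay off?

Put the effort into replacing film and making reference lysates that both labs run. Film's narrow linear range is the likeliest source of your scatter, and different antibodies can weight long and short forms differently, even when every form contains the epitope, so even precise percentages may not pool.

In week one, borrow a fluorescence scanner or chemiluminescence camera. Run a dilution series from about 2.5 to 40 µg and choose a load where both forms respond linearly. Agree with your collaborators on background subtraction and on the calculation, usually short forms (bands c to e) over all five bands.

In week two, make large batches of untreated and fully processed control lysate, and mix them to give 0, 25, 50, 75 and 100% treated material. Freeze single-use aliquots at -80 °C and send half to the collaborators. Plotting their readings against yours shows whether you can pool directly or need a conversion curve. Check any conversion on a few independent lysates, and put both extremes and the midpoint on every gel. Report the result as percent of OPA1 signal, since two antibodies that agree could still share a bias. That is enough for comparing lines, whereas percent of molecules would need an antibody-independent check, such as targeted mass spectrometry of gel slices.

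Use the remaining fortnight to blot one lysate on three days, and three independent treatments on one gel. If the first set varies, standardize the transfer and antibody incubations. If the second does, fix confluence, passage range, serum lot and treatment time, use single-use CCCP aliquots, and lyse quickly on ice with inhibitors including 1,10-phenanthroline, since OMA1 is a metalloprotease. Agreement within about five points is a reasonable goal. Include a short time course too, because a treatment that drives processing to completion can hide a slower patient line.

Spend what is left on one antibody lot for the whole study. Precast 3-8% Tris-acetate gels come next if band separation varies, and with digital imaging should get you down to two days.

In spring, run three independent treatments per line, with untreated samples and a shared control line in each batch. If the antibodies won't cross-calibrate, adopt the same one or have one lab blot everything.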